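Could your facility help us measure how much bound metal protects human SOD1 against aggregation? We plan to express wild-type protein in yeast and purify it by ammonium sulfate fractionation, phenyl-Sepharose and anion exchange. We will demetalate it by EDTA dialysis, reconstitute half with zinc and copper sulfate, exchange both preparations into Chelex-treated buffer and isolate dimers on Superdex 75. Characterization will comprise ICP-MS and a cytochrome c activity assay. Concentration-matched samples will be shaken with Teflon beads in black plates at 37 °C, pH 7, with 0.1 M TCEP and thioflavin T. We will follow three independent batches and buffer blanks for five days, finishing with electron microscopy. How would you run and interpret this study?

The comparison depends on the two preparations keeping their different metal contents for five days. Chelex treatment limits metal pickup by the apoprotein, and holding on to metal under stress is part of the protection you want to measure. But the comparison also depends on metal being the only difference, so I ask what else reconstitution could do to the half that undergoes it.

That half meets free copper in aerated solution, a good catalyst of thiol oxidation. Wild-type SOD1 has free cysteines at positions 6 and 111, and the latter is exposed. TCEP could undo a new disulfide, but not a sulfinic or sulfonic acid. Would your checks notice? The oxidized protein could still hold both metals, dismutate superoxide and elute as a dimer. Yet it would have lost a reactive thiol and gained a charge, either of which could alter assembly. If that hinders aggregation, five flat days would be credited to metal, and protection would look greater than it is.

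I would therefore make two additions. I would keep some yeast-metalated protein that never sees EDTA or copper sulfate as a third arm, with its own ICP-MS, since its copper sites may be underfilled. I would also compare free thiols across all three by maleimide-PEG labeling in SDS. If reconstitution removes thiols, I would estimate protection from the as-isolated and apo samples, stating the measured occupancy.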